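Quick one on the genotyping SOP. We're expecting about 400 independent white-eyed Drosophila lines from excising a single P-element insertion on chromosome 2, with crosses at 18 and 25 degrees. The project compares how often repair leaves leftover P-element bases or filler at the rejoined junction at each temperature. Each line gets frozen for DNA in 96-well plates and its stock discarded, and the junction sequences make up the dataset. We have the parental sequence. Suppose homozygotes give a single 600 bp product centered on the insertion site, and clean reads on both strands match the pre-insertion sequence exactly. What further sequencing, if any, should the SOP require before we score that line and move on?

The record is a sequence covering roughly 300 bases on either side of the former insertion, and the quantity wanted is the fraction of junctions carrying leftover element or filler. Those are unusually close to being the same thing. Since the stocks will be discarded, what matters is whether a junction with extra bases could produce this read.

A short footprint could not. Even a few retained bases, or the second copy of the eight-base target duplication, would disrupt the alignment, and the junction sits where both reads should be strongest. A large remnant or a deletion removing a primer site could escape amplification in a heterozygote, leaving the other chromosome to supply a perfect sequence. But these flies are homozygous, so such an allele would give a larger product or none. Recovering the wrong homolog is a matter for the ordinary markers in the crosses, and nothing stated suggests that they are inadequate.

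An exact match does not reveal how the break was repaired, since copying from the homolog can restore the original sequence. Flanking polymorphisms might help identify that route, but the junction would contain no leftover bases or filler either way. Likewise, an element fragment that landed elsewhere, or a mutation beyond the primers, would matter if the line were to serve as a revertant control for a phenotype. Here no line will be used again, and neither event changes the junction score.

Lines that are homozygous lethal or fail to amplify raise a different scoring question, which more sequencing of this line would not answer. Extending coverage across hundreds of clean lines would therefore add cost without moving any between categories at either temperature.

Require no further sequencing. Score the line as a precisely restored junction, with no leftover P-element bases or filler, and move on. I am confident that clean reads on both strands from homozygotes settle what this project measures.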